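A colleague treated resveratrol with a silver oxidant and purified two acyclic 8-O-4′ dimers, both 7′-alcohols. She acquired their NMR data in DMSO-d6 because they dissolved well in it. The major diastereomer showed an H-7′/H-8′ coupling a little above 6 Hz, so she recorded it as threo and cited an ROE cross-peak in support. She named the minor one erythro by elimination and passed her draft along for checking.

Both diastereomers of such dimers give essentially the same coupling in DMSO-d6, and their ROEs are equally uninformative. This holds even when an ether replaces the hydroxyl, so her labels remain unsupported.

She should overlay carbon spectra taken under matching conditions. The compound whose C-7′ and C-8′ both lie roughly 0.5–1 ppm downfield is provisionally threo. In acetone-d6, that same alcohol should have the wider H-8′ doublet, around 7 Hz against slightly less than 6. These criteria lack crystallographic confirmation, and any disagreement should leave her assignment tentative.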